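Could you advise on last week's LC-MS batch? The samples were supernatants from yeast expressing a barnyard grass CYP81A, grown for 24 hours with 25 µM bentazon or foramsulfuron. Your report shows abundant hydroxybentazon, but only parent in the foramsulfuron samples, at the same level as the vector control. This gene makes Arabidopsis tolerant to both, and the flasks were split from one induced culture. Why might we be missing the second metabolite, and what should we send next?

The likeliest explanation is that foramsulfuron isn't reaching the enzyme. It is much larger and more polar than bentazon, so it probably enters intact yeast poorly, and what gets in may be pumped out. The hydroxybentazon shows that the culture had active P450 and reductase, but can't validate a negative for another herbicide, so this result doesn't contradict your Arabidopsis data.

The next possibility is slow turnover. Modest metabolism can protect a plant against such a low-dose herbicide, and a few percent conversion wouldn't visibly lower the parent peak. The product could also have stayed in the cells, or been missed because it ionizes poorly or breaks down in acidic spent medium.

Please send a cell-free assay next, since that removes the uptake barrier. Prepare microsomes from induced cells, or use a fresh glass-bead lysate cleared at low speed. Incubate about 2.5 mg/mL microsomal protein with 200 µM foramsulfuron and 1 mM NADPH, preferably with a regenerating system, in 100 mM phosphate at pH 7.4 and 28 °C. Keep the substrate high because these enzymes can bind herbicides weakly. Stop 100 µL portions at 0, 30 and 120 minutes with equal volumes of cold acetonitrile, spin, and send the supernatants frozen. Don't quench with acid, which hydrolyzes sulfonylureas during storage. Include empty-vector, no-NADPH and bentazon reactions, plus a little foramsulfuron stock. If possible, run a known foramsulfuron metabolizer, such as maize CYP81A9, in both cells and microsomes to show which format detects its turnover. If you kept last week's cell pellets, send those too.

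We would search these and the existing data for hydroxylated (+16), demethylated (−14) and cleavage products. An NADPH-dependent product found only with broken CYP81A cells would point to uptake, while product in the old pellets would point to retention.

If bentazon works and foramsulfuron is still negative, the enzyme may yet be active, since microsomes can miss activity too. Send extracts of treated transgenic and wild-type Arabidopsis, harvested at about 6 and 24 hours. Those would let us identify the metabolite where you know the gene works, then set up a more sensitive targeted method for the yeast.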